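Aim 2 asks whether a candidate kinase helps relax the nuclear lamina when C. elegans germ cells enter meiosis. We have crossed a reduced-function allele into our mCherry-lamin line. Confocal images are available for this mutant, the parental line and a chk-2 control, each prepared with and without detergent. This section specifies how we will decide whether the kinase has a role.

The customary first analysis scores lamin lost to detergent, but residual phosphorylation may let a defective lamina extract normally. We will therefore make redistribution in unextracted gonads a primary outcome. In single equatorial planes, we will divide each nucleus's mean rim intensity by its mean interior intensity, subtracting background from both. Each gonad will contribute one value, its average transition-zone ratio divided by its average mitotic ratio. Values nearer 1 than the parental line's will indicate impairment even if extraction is normal. Because no validated threshold exists, we will compare genotypes directly.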